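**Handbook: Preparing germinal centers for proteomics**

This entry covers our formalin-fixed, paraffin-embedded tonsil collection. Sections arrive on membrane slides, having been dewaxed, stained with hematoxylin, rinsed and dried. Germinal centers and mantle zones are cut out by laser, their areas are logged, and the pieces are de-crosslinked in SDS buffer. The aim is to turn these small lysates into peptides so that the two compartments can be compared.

1. Reduce with DTT and alkylate with iodoacetamide directly in the lysate, as normal. Bead washing needs to come first for H&E sections, where eosin probably causes heavy peptide loss. These slides received hematoxylin alone, which does not have that effect.
2. Add 200 µg of SP3 beads and 2.5 volumes of acetonitrile, and shake for 10 minutes to capture the protein.
3. Give two 70% ethanol washes and one acetonitrile wash to remove reagents.
4. Digest with trypsin, then clean the peptides, because detergent can persist.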